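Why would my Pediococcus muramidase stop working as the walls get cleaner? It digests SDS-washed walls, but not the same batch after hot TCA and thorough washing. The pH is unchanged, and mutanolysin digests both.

Most likely, the TCA has removed something your enzyme needs to bind. SDS leaves covalently attached teichoic acids and other wall polysaccharides in place, whereas hot TCA strips them, and some hydrolases depend on these polymers for docking or activity. Others work better without them, so test any new enzyme on stripped and unstripped walls in parallel. Mutanolysin digests bare peptidoglycan, so it shows that your material is still digestible without showing that it suits your enzyme.

I would consider three explanations, in this order:

- The binding ligand is gone. The practical fix is to use SDS-washed walls, adding nuclease, trypsin and a second SDS wash if you need them cleaner.
- The charge of the walls has changed. Removing anionic polymers can weaken the binding of a basic enzyme or shift its salt optimum, even at the same pH. Try 10 to 20 mM buffer with 0, 50, 150 and 300 mM NaCl.
- The acid has altered the peptidoglycan itself, for example by removing O-acetyl groups. This would matter if your enzyme prefers the modified form. Strip the polymers more gently with 5 to 10% TCA at 4°C for 24 to 48 hours, or with cold 48% HF if your lab is trained and equipped for it.

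The quickest test is a pull-down. Mix a few micrograms of enzyme with each preparation for 15 minutes on ice, spin, and run the pellets and supernatants on SDS-PAGE. Include a tube without walls to reveal precipitation. Binding only to SDS-washed walls points to a lost ligand, while activity restored by changing the salt points to charge. If it binds both but cuts only one, suspect altered peptidoglycan or a polymer requirement for catalysis.

To confirm, take samples during TCA extraction and compare activity with remaining wall phosphate and neutral sugars, since the ligand may contain no phosphate. Adding the extract back may not rescue activity, because the polymer probably needs to be attached.

Match the preparations by muramic acid content, and measure released reducing sugars too, as stripped walls scatter less light and can make turbidity misleading.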